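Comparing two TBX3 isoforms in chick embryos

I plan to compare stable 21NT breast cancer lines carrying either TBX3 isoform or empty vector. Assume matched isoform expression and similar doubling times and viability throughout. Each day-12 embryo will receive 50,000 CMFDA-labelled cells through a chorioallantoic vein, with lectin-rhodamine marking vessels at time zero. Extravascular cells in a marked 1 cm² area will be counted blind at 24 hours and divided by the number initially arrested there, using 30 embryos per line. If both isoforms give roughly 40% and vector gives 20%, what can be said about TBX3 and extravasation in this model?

Expressing either TBX3 isoform roughly doubles the extravasation efficiency of 21NT cells in the chick chorioallantoic membrane at 24 hours, with no evident difference between the isoforms.

Dividing by the number of cells initially arrested in the same area accounts for variation in injection and lodging, so the increase reflects what happens after arrest. Cell division or death could in principle distort a count made a day later, but TBX3 cells would need about one extra doubling, or twice the survival, to produce this gap. Their similar doubling times and viability exclude that explanation. CMFDA remains readily visible over this interval, the lectin outlines the vessels against which cells are scored, and counting is blind.

Report each line's mean and confidence interval using the embryo as the unit. With 30 embryos per line, 40% against 20% should be well resolved at ordinary levels of scatter. Because expression is matched, the similar results also suggest that promoting exit from vessels is an activity the two isoforms share.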